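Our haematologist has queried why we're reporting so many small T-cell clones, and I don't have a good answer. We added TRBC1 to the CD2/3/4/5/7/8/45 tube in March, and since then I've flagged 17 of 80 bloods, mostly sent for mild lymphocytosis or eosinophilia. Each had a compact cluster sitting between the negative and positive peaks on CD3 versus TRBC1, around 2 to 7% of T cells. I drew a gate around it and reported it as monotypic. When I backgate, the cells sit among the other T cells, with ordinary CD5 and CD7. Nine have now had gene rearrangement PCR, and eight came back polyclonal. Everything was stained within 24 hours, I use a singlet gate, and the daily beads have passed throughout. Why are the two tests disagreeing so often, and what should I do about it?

You're probably calling an artefact clonal. Staining for TRBC1 alone commonly produces dim clusters, even in benign blood, and a cluster selected on TRBC1 will inevitably look monotypic. PCR can miss small clones, but eight polyclonal results and ordinary phenotypes favour artefact.

- Reanalyse all 17, gating on the other markers first. Assess TRBC1 only within distinct populations, looking for over 85% positive or under 15%, without forcing dim events into either category. Uniformly dim expression there is only suggestive.
- Stain a few fresh examples and healthy donors with TRBC1 and TRBC2 together, excluding gamma/delta cells. I'd expect the clusters to merge into the normal TRBC1 or TRBC2 populations.
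- Review the remaining PCR case separately, and recheck the eosinophilia cases for surface CD3-negative CD4-positive cells.

Tell your haematologist now, and amend any reports that don't survive review. Report isolated dim clusters as "indeterminate for clonality, possible staining artefact", recommending dual staining, or PCR if clinically warranted.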